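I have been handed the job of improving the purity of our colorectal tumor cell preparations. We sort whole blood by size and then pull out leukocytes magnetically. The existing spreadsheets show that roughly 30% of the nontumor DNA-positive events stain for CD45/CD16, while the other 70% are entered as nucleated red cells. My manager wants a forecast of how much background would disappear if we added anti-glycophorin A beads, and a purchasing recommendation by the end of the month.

My forecast depends on how much of that 70% actually carries glycophorin A, and nobody has stained for it. With our workflow, the biggest component could be bare nuclei. They can sort with whole cells by size, but lack the surface antigens that either kind of bead needs. If they are around two thirds of the unstained events, promising a 70% reduction would be badly wrong.

I need to count them directly before buying beads.

First, I will stain fresh product with fluorescent concanavalin A to pick up nuclear envelope glycans, along with DRAQ5, our tumor markers, CD45/CD16, glycophorin A and CD41. I will save brightfield images as well.

The lectin can bind whole cells too, so its concentration and cutoff must come from a titration on intact cells and nuclei I isolate deliberately. Permeabilization would expose internal membranes. For fixed slides I will try staining beforehand and check that the controls still separate.

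Next I will set aside tumor-marker-positive events. Lectin alone means a bare nucleus, CD45/CD16 alone a leukocyte, and glycophorin A alone an erythroblast. An unbroken CD41 outline alone, with the right morphology, means a megakaryocyte. CD41 specks are platelets and decide nothing. Everything else stays unclassified, possibly including tumor cells our markers miss.

I will express each class per milliliter of starting blood and as a fraction of all DNA-positive, tumor-marker-negative events. The erythroblast fraction is then the approximate ceiling on what the new beads could specifically remove.

For checks, I want no visible cytoplasm on the scored nuclei and a healthy sample processed the same way. If the four classes cover far less than 90%, I will revisit the staining and cutoffs first.

The expected shares rest on little evidence, and some patients have many erythroblasts, so I will base the recommendation on several of our own patients. I also cannot blame the chip for any nuclei, because this stain does not show when they formed.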